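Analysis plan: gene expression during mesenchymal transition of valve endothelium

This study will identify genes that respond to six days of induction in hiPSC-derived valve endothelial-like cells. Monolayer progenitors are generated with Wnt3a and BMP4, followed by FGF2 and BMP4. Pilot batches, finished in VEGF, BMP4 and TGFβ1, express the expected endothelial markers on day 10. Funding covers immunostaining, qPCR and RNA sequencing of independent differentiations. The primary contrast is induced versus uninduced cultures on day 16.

Rationale. The contrast requires a reference that remains endothelial. Cells produced like the pilot batches can come to resemble induced cells spontaneously, probably through the action of BMP4 and TGFβ1. Responsive genes would then change in both arms and be missed. Day-10 markers, including low ACTA2, will therefore not determine eligibility, and pilot batches lacking proof of stability will be replaced.

Cell production. VEGF will be the only specification factor. Day-4 progenitors will be seeded on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, and 10 µM Y27632 will be present for the initial day. Medium will be replaced at two-day intervals, without BMP4, TGFβ1 or FGF2. Flow cytometry for GATA4, PECAM1 and NFATC1 will establish day-10 yield.

Sampling. Each differentiation will provide three samples:

1. Baseline cells will be collected on day 10.
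2. Reference cells will remain in E6 with 100 ng/mL VEGF until day 16.
3. Induced cells will spend days 10–16 in VEGF-free E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

Qualification. For every line, reference cells will first be compared with baseline. They must remain cobblestoned, retain PECAM1 and nuclear NFATC1, and show no substantial elevation of COL1A1, POSTN, CDH2 or TWIST1. Their transcriptomes must cluster with baseline, separately from induced samples. As a guide, ACTA2 should mark about a seventh of reference cells and half of induced cells.

Primary analysis. Qualified material will be tested for differential expression, with differentiation as a blocking factor. All qualification failures will be reported.

Limitations. Evidence for this derivation is confined to one line and ends at day 16. Because other laboratories report varying stability, spare uninduced wells will be stained on days 12 and 14 as well. Bulk measurements cannot separate conversion from overgrowth by other cells, and these cultures are less mature than adult valve endothelium.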